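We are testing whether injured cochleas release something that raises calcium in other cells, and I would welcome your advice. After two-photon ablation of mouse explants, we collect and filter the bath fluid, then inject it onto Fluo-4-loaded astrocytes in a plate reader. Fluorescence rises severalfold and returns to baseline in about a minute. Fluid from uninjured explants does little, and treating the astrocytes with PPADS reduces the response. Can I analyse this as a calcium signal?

Yes, you can. Extra caution is needed when the damaged cochlea itself is imaged by two-photon microscopy, because that tissue can give a minute-long, PPADS-sensitive glow even without an indicator. Only filtered fluid reaches your plate, so optical changes in the explant cannot enter the reading, and you have no need to image indicator-free cochleas.

Proceed with your normal analysis. Subtract the blank, take F₀ before injection, and calculate peak (F − F₀)/F₀ for each well. Compare the injured, uninjured and PPADS conditions, treating each donor animal as one replicate.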